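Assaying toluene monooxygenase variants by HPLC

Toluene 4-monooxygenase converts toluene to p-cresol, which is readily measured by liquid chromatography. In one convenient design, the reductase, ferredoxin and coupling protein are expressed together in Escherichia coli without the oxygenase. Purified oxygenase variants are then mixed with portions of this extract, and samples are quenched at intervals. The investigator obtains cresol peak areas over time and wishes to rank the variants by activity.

Rates measured with a fixed supply of partner proteins can rise and then fall as oxygenase is added. Turnover requires the oxygenase to engage several partners, and a surplus probably divides them among incomplete complexes. A tiny cresol peak may therefore mean either poor enzyme or too much good enzyme. Loading every variant heavily can scramble the ranking, however sensitive the detector.

To avoid this, keep the extract constant and set the initial oxygenase mass to one tenth of the extract protein mass. Test each variant at a quarter, a half, one and two times that amount, alongside extract alone. For 1 mg of extract protein, the additions are 25, 50, 100 and 200 µg. Subtract the background rate, divide by oxygenase mass, and compare variants only where doubling the dose doubles the net rate. Retest inactive variants at lower doses or with equimolar ferredoxin and coupling protein.

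The starting ratio is borrowed from sparse evidence on isoprene monooxygenase, where 2.5 times as much can fail. An extract rich in overexpressed partners may tolerate considerably more, so each extract needs its own curve.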